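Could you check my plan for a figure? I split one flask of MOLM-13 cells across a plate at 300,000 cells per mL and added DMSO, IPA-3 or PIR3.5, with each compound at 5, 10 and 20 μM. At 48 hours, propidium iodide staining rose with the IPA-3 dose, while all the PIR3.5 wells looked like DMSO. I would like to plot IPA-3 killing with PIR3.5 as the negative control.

Go ahead with that plot. PIR3.5 becomes misleading in lines where it is toxic itself, such as HL-60, in which it can kill far more cells than IPA-3. Yours matched DMSO in the same line at the same density, doses and duration, which is the validation it needs. Plot percent death against dose for both compounds, show the DMSO baseline, and report the excess with IPA-3. The result argues against shared redox toxicity. Attributing the death to PAK would still require reproducing it through comparable, independent suppression of PAK activity.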